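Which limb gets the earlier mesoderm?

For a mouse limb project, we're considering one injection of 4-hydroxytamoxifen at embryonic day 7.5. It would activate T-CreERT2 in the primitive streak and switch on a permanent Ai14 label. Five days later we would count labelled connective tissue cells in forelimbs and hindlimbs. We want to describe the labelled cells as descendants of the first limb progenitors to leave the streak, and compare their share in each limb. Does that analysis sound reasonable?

A quick reading could credit early progenitors with tissue made by later ones. That happens in T-CreERT2; Ai14 mouse hearts: tamoxifen at day 6 plus 8 hours labels the majority of late-derived atrial and outflow muscle, yet only around one in three muscle cells in the early-derived ventricles. It remains open whether this carries over to limbs or to 4-hydroxytamoxifen. If it does, your better-labelled limb could be the one supplied later.

Find out with three or four pregnancies. Inject one with vehicle and the others exactly as planned. At day 12.5, divide labelled connective tissue cells by the total in each limb, using the forelimb as the earlier-derived tissue and the hindlimb as the later.

Fluorescence after vehicle means you have a leak to deal with first. With clean controls and only forelimb label, stay with your injection. If hindlimbs are labelled as well, stop calling the marked cells early. Your first option then is to shift the injection progressively later in separate litters and see which limb loses label first.

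Set up those pregnancies before committing the rest of the colony.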